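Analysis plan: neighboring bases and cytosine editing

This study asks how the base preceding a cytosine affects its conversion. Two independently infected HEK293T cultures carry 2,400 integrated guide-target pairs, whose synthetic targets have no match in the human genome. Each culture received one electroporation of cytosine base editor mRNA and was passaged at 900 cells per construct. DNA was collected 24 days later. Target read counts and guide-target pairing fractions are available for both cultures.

We will use the day 24 samples as collected. Late harvests can understate editing when dividing cells express the editor constitutively, probably because a continuing burden lets cells with little activity outgrow the rest. Here the editor came from a single dose of mRNA and was gone within days. The edits are permanent and lie in neutral targets, so further passaging should preserve their frequency, and no time course is needed. We will calculate edited fractions, correct for pairing, check replicate agreement and compare the results by preceding base.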